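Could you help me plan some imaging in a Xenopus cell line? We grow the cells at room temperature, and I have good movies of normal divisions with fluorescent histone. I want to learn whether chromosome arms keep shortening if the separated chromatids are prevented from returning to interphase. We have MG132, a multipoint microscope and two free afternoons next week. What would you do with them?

Most people would first add MG132 as the sisters separate. That works in human U2OS and RPE1 cells, but Drosophila S2 cells need it roughly 30–60 minutes earlier, an estimate based on few cells. If your line also responds slowly, cyclin B will vanish before the drug acts. Spend the first afternoon finding your own timing.

Mark many metaphases, image them once, add MG132 at a starting dose of 20 µM, and note the time. Leave it in and follow every position for at least two hours, using rounds of five minutes or less. Plot each cell's fate against onset time minus addition time. Look for a window between the early normal exits and the point when cells stop entering anaphase. Within it, chromatids should stay separated and condensed, without reforming nuclei, long after controls exit.

On the second afternoon, dose individual cells at onset if that window lies near zero. Otherwise, dose a cohort and keep cells separating within it. Hold dose and temperature constant, and compare arm lengths with untreated anaphases, since arrested cells retain Cdk1 activity.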